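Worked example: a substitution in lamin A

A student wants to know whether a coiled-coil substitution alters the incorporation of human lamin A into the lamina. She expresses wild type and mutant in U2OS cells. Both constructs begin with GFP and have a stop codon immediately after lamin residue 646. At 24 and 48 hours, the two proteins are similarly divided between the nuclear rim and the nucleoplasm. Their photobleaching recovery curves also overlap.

Before interpreting a normal-looking lamin mutant, consider what holds it at the envelope. A lamin ending in a CaaX motif acquires a farnesyl group, which can keep it at the rim and apparently immobile despite poor assembly. In that case, wild type and mutant must each be examined with and without farnesylation.

Here, both proteins stop at residue 646, the end of mature lamin A. The CaaX motif belongs to the precursor's tail, which these constructs never encode. Neither protein can receive the anchor, so there is no farnesylation to block, and the ordinary comparison is appropriate.

The student should select cells of similar brightness, score localization in about 200 cells per construct at each time, and analyze rim and nucleoplasmic recovery separately. For each curve, the mobile fraction is (plateau − postbleach)/(prebleach − postbleach). If these measures match, she can report that the substitution has no detectable effect on the localization or mobility of mature lamin A. As usual, that conclusion applies to cells in which endogenous lamins are also present.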